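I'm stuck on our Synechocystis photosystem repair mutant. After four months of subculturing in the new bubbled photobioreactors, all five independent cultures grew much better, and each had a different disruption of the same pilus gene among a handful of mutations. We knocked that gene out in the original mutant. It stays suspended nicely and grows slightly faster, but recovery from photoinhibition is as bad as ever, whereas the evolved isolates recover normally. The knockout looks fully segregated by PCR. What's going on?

Most likely the pilus mutation is an adaptation to the new reactors, and something else restored repair. Type IV pili promote clumping and sticking, so cells that lose them can stay suspended and get transferred more often. That would be selected in all five cultures regardless of the repair defect, and it fits your knockout. Residual wild-type copies are unlikely given the PCR and the clear suspension phenotype.

My first bet is that the suppressors are among the remaining mutations, with different cultures hitting different genes in the same process. Compare the lists by function, including promoter changes, looking at D1 synthesis and turnover, FtsH proteases, PSII assembly and photoprotection. Next likeliest is something your variant calling missed, such as an insertion sequence, an amplification or an allele on only some chromosome copies. Reanalyze against your starting mutant for new junctions, coverage changes and intermediate allele frequencies. Check the original locus first, because reversion, or the return of wild-type copies if that mutant was never fully segregated, would explain normal recovery very simply.

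The quickest functional test is to put each isolate's best candidates into both the original mutant and your pilus knockout. Rescue in both identifies a suppressor, while rescue only in the knockout means it also needs pilus loss. Confirm by restoring the ancestral allele in the evolved isolate. If no single change works, revert them individually to find a required combination, or use long reads if the candidates run out. Any frozen intermediates will help show which mutation arrived with recovery.

Run the assays at matched chlorophyll with well dispersed cells, since clumps shade themselves, and include lincomycin controls during high light to separate faster repair from reduced damage. If you evolve more lines, start from the pilus knockout and run wild type alongside, so that reactor adaptations are easy to discount.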